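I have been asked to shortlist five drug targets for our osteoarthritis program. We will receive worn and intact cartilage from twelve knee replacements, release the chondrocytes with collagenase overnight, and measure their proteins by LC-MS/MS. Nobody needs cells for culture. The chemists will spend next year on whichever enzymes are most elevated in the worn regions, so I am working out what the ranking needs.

My ranking must reflect the joint, but living chondrocytes remake their proteins during digestion, so I could nominate an enzyme that isolation induced. Hurrying or blocking translation would leave signaling and degradation running.

Since viability is unnecessary, I will fix fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and only then digest. Such light fixation still allows cell release and about 7,000 quantifiable proteins. It only approximates the native state, so I will confirm the shortlisted targets in tissue sections.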